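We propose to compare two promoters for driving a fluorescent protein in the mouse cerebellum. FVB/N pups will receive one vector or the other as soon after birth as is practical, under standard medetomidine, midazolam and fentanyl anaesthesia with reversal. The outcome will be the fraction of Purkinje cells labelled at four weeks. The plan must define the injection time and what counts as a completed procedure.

No pup will be anaesthetised until it is at least 48 hours old, counted from its latest possible birth time. Injections will fall within 48-72 hours, ideally at about 60-72. Pups recover at that age, whereas earlier treatment with this regimen is always fatal, even on the day after birth. The familiar first-day timing, established under hypothermia, is therefore excluded.

Healthy litters will be divided between promoters. Induction will use medetomidine, midazolam and fentanyl at 0.5, 5 and 0.05 mg/kg respectively (2.5 µL/g, subcutaneous), allowing 5-10 minutes for full depth. Reversal will use atipamezole, flumazenil and naloxone at 2.5, 0.5 and 1.2 mg/kg (8.5 µL/g, subcutaneous), within 30 minutes of induction.

Arousal will not define completion, since newborns that rouse in minutes are nonetheless dead in 12-24 hours. Pups will instead be checked with their dam two or three times daily, and a procedure will count as completed when the pup is alive and feeding two days later. We will report all losses by promoter and compare labelled fractions within litters.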